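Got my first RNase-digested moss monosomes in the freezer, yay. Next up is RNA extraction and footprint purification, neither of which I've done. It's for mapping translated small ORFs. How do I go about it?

Congratulations! I'd extract with TRIzol LS, then purify the footprints on a denaturing gel. Practice on a spare aliquot first.

- Add three volumes of TRIzol LS as the sample thaws, or use ordinary TRIzol for pellets. After chloroform separation, precipitate with GlycoBlue and at least an equal volume of isopropanol, overnight at −20°C. Spin cold at full speed for 30 minutes and wash with 80% ethanol. Columns are quicker, but use a protocol that retains small RNAs.
- Denature in formamide loading buffer at 80°C for 90 seconds. Run a few micrograms per lane on a prerun 15% TBE-urea gel at 200 V for about 65 minutes, leaving empty lanes between samples.
- Stain with SYBR Gold and cut from about 20 to 38 nt under blue light. This keeps the 21 to 25 nt footprints of ribosomes with a vacant A-site, which may add coverage on small ORFs. Use RNA markers, since DNA migrates differently. Cut even if there's no distinct band, as the strong bands are usually rRNA.
- Crush the slice and elute overnight in 400 µL of 300 mM sodium acetate, 1 mM EDTA and 0.25% SDS. Filter and precipitate as before.

Before ligation, repair the ends with T4 PNK, initially without ATP, then add ATP if your kit needs a 5′ phosphate. Sequence one library shallowly before processing the rest, because calling small ORFs depends on strong three-nucleotide periodicity. The gain from short footprints varies between labs and is uncertain in moss, so check each length, and narrow to 26 to 34 nt if the extra reads are mostly rRNA or unphased.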